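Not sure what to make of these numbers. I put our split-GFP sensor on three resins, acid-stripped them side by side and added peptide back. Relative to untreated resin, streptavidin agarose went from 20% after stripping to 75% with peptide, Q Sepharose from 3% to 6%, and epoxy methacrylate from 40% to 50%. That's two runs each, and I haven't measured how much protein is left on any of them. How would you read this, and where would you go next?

Streptavidin agarose is the clear lead, with nearly a fourfold response and most of its signal recovered. Two runs are enough to choose it, though not to explain the others.

Q Sepharose probably lost its protein, because acid removes the negative charge holding it there. It could instead be retaining inactive protein, with negative residues around the emptied pocket stuck to the positive resin. Stripping and refolding in 1.0 to 1.25 M NaCl may prevent that with a tethered sensor, but would elute one held only by charge, so I'd drop Q either way. The epoxy resin looks both poorly stripped and poorly recovering, which would fit multipoint attachment restricting the sensor or coupling the peptide itself. Resin autofluorescence could also contribute to that 40%.

Here is what I'd do next:

1. Subtract blanks of each bare resin, and read everything at the same pH, since acid alone quenches GFP.

2. Run the neutralized strip fractions on a gel, alongside SDS-boiled streptavidin and Q beads from before and after stripping. This separates loss from inactivation. Epoxy-bound protein won't elute, so use a BCA assay on those beads.

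3. Give stripped streptavidin beads buffer without peptide, to confirm that the rise isn't refolding around leftover peptide.

4. Compare one, two and three short acid washes, then take the best through five cycles in triplicate.

A one-time drop to 75% is quite usable, whereas losing a quarter every cycle is not. If the blank stays high, try 6 M urea at neutral pH. If protein leaches, switch to single-cysteine attachment on iodoacetyl agarose.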